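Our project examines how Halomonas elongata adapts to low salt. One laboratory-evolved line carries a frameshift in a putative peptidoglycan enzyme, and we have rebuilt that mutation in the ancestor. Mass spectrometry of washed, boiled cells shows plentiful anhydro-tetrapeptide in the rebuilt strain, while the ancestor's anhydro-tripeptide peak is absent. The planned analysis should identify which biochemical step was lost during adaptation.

The complete absence of tripeptide directs attention to the wall, which can keep supplying it even without the cytoplasmic L,D-carboxypeptidase. Losing a periplasmic L,D-transpeptidase could remove that supply and also raise tetrapeptide. We will therefore examine digested sacculi for lost tripeptide stems and 3-3 cross-links. We will also measure UDP-MurNAc-tetrapeptide, expecting accumulation only with defective cytoplasmic trimming. Both strains will then be compared with the importer gene ampG deleted, where a surviving fragment difference suggests action outside the cytoplasm. Because these criteria come from another species, we will require concordant results.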